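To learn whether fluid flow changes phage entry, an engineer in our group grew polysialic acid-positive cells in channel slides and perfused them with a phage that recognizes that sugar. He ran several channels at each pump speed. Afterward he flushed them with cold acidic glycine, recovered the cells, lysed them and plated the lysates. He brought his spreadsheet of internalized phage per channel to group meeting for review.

These counts cannot yet separate entry from attachment. In a channel, just as in a dish, acid may damage the monolayer while leaving phage on its polysialic acid. If outside particles outnumber inside ones a hundred to one, a residue of 1% doubles the answer. Flow could change that residue too. Adding protease would not settle matters, because capsids often withstand more than cells do.

He should rerun with paired channels and let soluble receptor compete the phage off. After two medium flushes, he should fill each channel with medium containing 1 mg/mL polysialic acid for five minutes at 37 °C, doing this three times with fresh solution. Five PBS flushes then clear the released particles. Both channels are harvested and washed alike, but only one sample is lysed. Entry equals its titer minus that of the intact sample.

If the intact sample gives more than a small share of the plaques, he needs more competitor or extra rounds. The procedure has narrow support, so he should verify in his own slides that phage loaded at 4 °C comes off to background.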